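A marker is only known to be specific at the stages that someone has examined. I've been reading about a genetic driver for mouse thalamus that also faintly labels deep cortex in newborns. Nobody knows why that label later fades. Ablating the driver's targets at birth depletes those cortical cells, probably directly, so a map made later understates what was hit. I take from this that specificity can't be projected backward in time.

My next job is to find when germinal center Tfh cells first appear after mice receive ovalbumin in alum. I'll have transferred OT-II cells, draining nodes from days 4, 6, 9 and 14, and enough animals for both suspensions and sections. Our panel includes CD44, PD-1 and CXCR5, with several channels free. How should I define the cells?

Borrowing the mature PD-1^hi CXCR5^hi definition would be like applying the older brain's map to the newborn. Additional early cells could qualify, and my onset would come too soon. The resemblance is only logical, and my extra cells would be close relatives, distinguishable by degree.

In influenza, that gate can fill before germinal centers appear, with Bcl6 at the intermediate PD-1+ CXCR5+ level and far below its eventual height. Results elsewhere are mixed, and alum may set another schedule, so this is a suspicion to test. I'll fix the gates and measure Bcl6 mean fluorescence in naive, intermediate and high cells at every harvest, alongside germinal center B cell counts and GL7/IgD sections. Onset will be the first harvest with both visible centers and Bcl6 clearly above intermediate.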